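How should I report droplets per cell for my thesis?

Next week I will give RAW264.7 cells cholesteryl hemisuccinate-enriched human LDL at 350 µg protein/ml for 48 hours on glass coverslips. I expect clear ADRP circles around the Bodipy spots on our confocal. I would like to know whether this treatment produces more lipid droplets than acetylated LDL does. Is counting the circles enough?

Best answer: No, that may overestimate droplets. This loading gives convincing ADRP rings even though most storage is probably endolysosomal. Not every lab gets the same result, so check your cells by co-staining ADRP, LAMP-2 and Bodipy with a single permeabilization shown to retain all three. Rings carrying both proteins mean ADRP alone is unreliable, while separate rings mean two populations.

I would first try a LAMP-2 cutoff that leaves your acetylated LDL droplets negative, counting only ADRP-positive, LAMP-2-negative structures. Until you have that stain, write "ADRP-decorated neutral lipid structures."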